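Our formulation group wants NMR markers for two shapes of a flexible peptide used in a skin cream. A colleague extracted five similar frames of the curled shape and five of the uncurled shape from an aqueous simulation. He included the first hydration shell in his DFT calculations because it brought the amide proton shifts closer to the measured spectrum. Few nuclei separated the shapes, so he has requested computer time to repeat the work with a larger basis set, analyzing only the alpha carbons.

A larger basis is unlikely to help, because basis and functional have little influence on discrimination. The first thing to change is the hydration shell.

His ten frames contain ten unrelated arrangements of water, each pushing the shifts in its own way, especially at protons and side chains. In the NMR tube those pushes average out. In five frames per shape they remain as scatter that can mask most of the contrast. Matching the spectrum was also the wrong criterion for this purpose. The spectrum blends all conformations and can expose only a general offset, which drops out when one shape is subtracted from the other.

I recommend this revision.

1. Reuse the frames, confirming that they lie within about 2 Å RMSD of their representative.
2. Relax the peptide by PM7 with the shell immobilized, and then remove the shell entirely.
3. Get UCBShift-X, SPARTA+ and PPM predictions before spending the allocation. They omit some nuclei but typically resolve conformations no worse than DFT.
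4. Run GIAO calculations with COSMO (ε = 78.4) as the only solvent. The ωB97X-D3/cc-pVDZ level is adequate. If size is a problem, treat each residue in a capped fragment with all residues within 4 Å.
5. Reference the shieldings as δ = σ(reference) − σ + δ(reference).
6. From each shape's mean and standard deviation s, form S = |mean_A − mean_B| / √[(s_A² + s_B²)/2], and require more than 3.29.
7. Drop the restriction to alpha carbons, since good markers cannot be picked by atom type.

He should anticipate roughly a quarter of nuclei passing at best, and trust most those found repeatedly across methods. An amide that gains an internal hydrogen bond at water's expense on curling may carry an uncanceled error.

This advice rests on slim evidence, has not held uniformly in other laboratories, and does not guarantee truer shifts. He should check it by setting the new standard deviations and mean differences beside his existing ones.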